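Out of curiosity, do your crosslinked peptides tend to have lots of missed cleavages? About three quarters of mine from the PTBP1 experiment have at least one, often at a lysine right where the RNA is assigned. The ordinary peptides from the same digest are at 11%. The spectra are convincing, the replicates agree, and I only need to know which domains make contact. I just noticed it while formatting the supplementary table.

Yes, that's normal for crosslinked peptides, and three quarters wouldn't worry me. Trypsin generally can't cut at a lysine carrying an RNA adduct, and the attached RNA can also shield nearby lysines and arginines. The 11% in your ordinary peptides shows that the digest itself worked well, so there's nothing to repeat.

A missed cleavage at the assigned lysine is just what you'd expect if the RNA is attached there or close by. It doesn't prove the exact residue, since a crosslink to a neighbour could also block cutting, but that makes no difference to a domain assignment unless the peptide straddles a boundary.

For the table, group overlapping peptides that cover the same site, so that cleavage variants don't look like independent contacts. You could add a footnote saying, "Missed cleavages are frequent among crosslinked peptides, consistent with reduced trypsin cleavage at or near RNA adducts." Then carry on formatting.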